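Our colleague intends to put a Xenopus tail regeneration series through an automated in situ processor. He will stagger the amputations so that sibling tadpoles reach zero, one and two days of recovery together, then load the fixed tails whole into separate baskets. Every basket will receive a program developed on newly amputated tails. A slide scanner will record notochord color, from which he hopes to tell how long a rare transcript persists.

The machine will deliver identical solutions, but that does not ensure equal detection in every basket. Conditions that stain a newly cut notochord can miss a rare transcript once the wound has healed. This rests on qualitative observations of two genes, and neither automation nor staggered cutting removes the difference between open and healed tails. The scanner could record a convincing decline that reflects poor detection.

He should first run a pilot. After fixing the one-day tails, he should cut the healed ends off half, then load antisense and sense baskets for each half. Zero-day baskets will confirm that the run worked. Any longer digestion, washing or development that he tries should be tuned on healed tails and applied to the sense baskets too.

Where sense baskets stain, he should treat the signal as background. If both halves stain specifically, the program can stand. If both are faint, he should lengthen development before entertaining a true decline. If only the recut half stains, he should open the fixed tails before loading the series, or increase permeabilization.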